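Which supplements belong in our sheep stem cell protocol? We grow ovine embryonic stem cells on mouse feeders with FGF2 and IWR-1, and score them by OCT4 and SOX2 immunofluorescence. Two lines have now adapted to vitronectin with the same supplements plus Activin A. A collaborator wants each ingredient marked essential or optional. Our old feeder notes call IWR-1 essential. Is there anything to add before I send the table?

Mark it untested on vitronectin, because your notes describe a different environment. Cattle embryonic stem cells also need IWR-1 on feeders, yet on vitronectin with FGF2 and Activin A they can retain OCT4 and SOX2 without it for at least four passages, provided WNT is not deliberately stimulated. The inhibitor probably opposes WNT from the feeders. Findings vary among labs, and sheep may differ, so check directly.

Grow each line with neither compound, 2.5 µM IWR-1, 3 µM CHIR99021 to activate WNT, or both. These bovine doses are starting points. Include withdrawal on feeders as a positive control, and compare growth and staining after four to five passages.

If markers survive withdrawal, disappear with CHIR99021 and persist with both compounds, your cells are WNT-sensitive but encounter too little to need protection. Write "optional for short-term feeder-free culture." If withdrawal alone causes loss, retain IWR-1 and investigate leftover feeders or endogenous WNT. Verify extended stability, karyotype and differentiation before deleting it altogether.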